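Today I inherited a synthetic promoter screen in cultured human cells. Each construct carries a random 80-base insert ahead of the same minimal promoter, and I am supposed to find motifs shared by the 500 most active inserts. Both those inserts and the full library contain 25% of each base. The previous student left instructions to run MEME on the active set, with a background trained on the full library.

Could this background hide anything through composition? That happens when the DNA is strongly biased and real sites share the bias, like homeodomain sites in AT-rich promoters. These inserts have equal base frequencies, including the active ones, so that concern doesn't arise. The library is also exactly the population they were drawn from. I'll follow the instructions with that single background, trimming the constant sequence and collapsing duplicate inserts first. Then I'll check that the motifs predict higher activity among inserts left out of discovery.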